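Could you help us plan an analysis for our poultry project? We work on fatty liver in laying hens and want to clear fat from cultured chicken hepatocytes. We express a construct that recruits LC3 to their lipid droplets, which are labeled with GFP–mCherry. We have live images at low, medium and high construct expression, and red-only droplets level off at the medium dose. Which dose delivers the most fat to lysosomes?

Most people would count red-only droplets and choose the medium dose. However, GFP quenching needs acid, and lysosomes crowded with lipid can acidify poorly. Delivery could keep rising while droplets stay green, even with a reporter that quenches perfectly at pH 4.5.

Repeat the series with matched nonbinding constructs, adding tagged LAMP1 and a lipid stain in separate channels. Define a positive droplet as one whose mCherry/GFP ratio exceeds the 99th percentile in neutralized cells.

Above all, measure sensitivity at each dose. Find droplets fully surrounded by LAMP1 in z-stacks and record their positive fraction, s. With b for free droplets and p for all droplets, compare doses using (p − b)/(s − b). Switch to direct enclosure counts if s falls toward b.

Before choosing, measure surface LAMP1 on intact cells and triglyceride in cells and serum-free medium after six hours. Rising surface LAMP1 and secretion suggest exocytosis, which would conceal further delivery.

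The evidence comes mainly from engineered cell lines, so hen cells may differ. Uniformly high s without export would support your plateau.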